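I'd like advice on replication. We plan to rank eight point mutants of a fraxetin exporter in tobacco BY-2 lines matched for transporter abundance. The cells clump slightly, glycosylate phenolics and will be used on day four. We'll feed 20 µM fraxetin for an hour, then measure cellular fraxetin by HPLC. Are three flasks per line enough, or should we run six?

Unequal expression would be most people's concern, but your lines are matched. What matters before replication is that your readout covers one variant of its target, and other variants can be abundant without registering. Some stains for eukaryotic actin barely mark an archaeon's actin, probably because they bind that version weakly.

Your unregistered variants are the fraxetin glycosides, which make up most of the cellular pool. A working exporter can deplete them while free fraxetin rises. You could thus rank a dead mutant as your best exporter, and six flasks would only make the error more convincing.

Spend the extra runs on measuring parent plus conjugates in cells and medium, since that balance shows direction. Assay both fractions before and after β-glucosidase, confirming complete hydrolysis, which means four runs per flask. Pilot three flasks each of empty-vector cells and the unmutated exporter. Check recovery, calculate the fraction of recovered moles left in the cells, and set your replication from the scatter in that fraction.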